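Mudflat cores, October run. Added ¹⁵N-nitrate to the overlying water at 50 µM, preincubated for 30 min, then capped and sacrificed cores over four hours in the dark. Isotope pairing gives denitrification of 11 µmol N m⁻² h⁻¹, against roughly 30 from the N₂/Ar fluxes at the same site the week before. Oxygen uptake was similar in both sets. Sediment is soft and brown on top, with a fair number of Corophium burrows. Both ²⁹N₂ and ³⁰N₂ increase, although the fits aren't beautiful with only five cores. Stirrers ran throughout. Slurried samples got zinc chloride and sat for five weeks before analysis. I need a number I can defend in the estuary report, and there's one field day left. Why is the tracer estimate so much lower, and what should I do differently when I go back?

Most likely, 30 minutes was too short for the tracer to reach the denitrifying zones, especially around the Corophium burrows. Nitrate produced there then becomes unseen ²⁸N₂, so isotope pairing misses part of the coupled nitrification and denitrification. Treat 11 as a probable lower bound.

I'd check these in order:

1. Look for incomplete equilibration. Upward-curving production or a drifting ratio of ²⁹N₂ to ³⁰N₂ would support it, though five cores may hide both. See whether the later cores give a higher rate.

2. Consider incomplete recovery. Labelled N₂ in burrows is missed unless you slurry below their full depth, while vigorous mixing loses it to air. Five weeks with zinc chloride is normally fine in tight, bubble-free vials.

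3. Question the 30 as well. Small temperature drifts, bubbles and oxygen effects in the mass spectrometer can bias N₂/Ar, so check the water blanks. Put confidence intervals on both rates and compare ambient nitrate between the weeks, since similar oxygen uptake doesn't guarantee similar nitrate supply.

On the field day, collect about 20 cores and plenty of site water. Keep four unamended for N₂/Ar, and split the rest among 25, 50, 100 and 200 µM ¹⁵N-nitrate. Preincubate overnight, open, stirred and aerated, in the dark at field temperature, with large reservoirs to hold nitrate steady. Measure nitrate before and after spiking, and its enrichment at capping.

Sacrifice one core per concentration at capping, since labelled N₂ will already have accumulated, and the rest over three to four hours, keeping oxygen above 80% of its starting value. Measure N₂/Ar in those same cores before slurrying, then sieve them and count Corophium, which may explain much of the scatter.

If the ambient rate, D14, is independent of tracer concentration and agrees with the unamended N₂/Ar flux, report it with its confidence interval. If it rises with concentration, suspect incomplete mixing or anammox, which an anoxic slurry with ¹⁵N-ammonium and unlabelled nitrate can distinguish. Should the gap persist, report both as a method-dependent range, identifying N₂/Ar as net N₂ flux.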